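Why would more of a helpful treatment stop helping? In my reading on cyanobacterial membranes, EDTA speeds NADPH production by removing part of ATP synthase. But it also pulls off the antennae that gather light, so in dim light higher doses seem to achieve nothing further.

A second case comes from yeast. RNA–DNA hybrids at abruptly activated genes can be missed in purified DNA, probably because they don't outlast the purification, while those at a steadily active gene are detected. Both times, handling seems to take away something delicate, and the result passes for biology.

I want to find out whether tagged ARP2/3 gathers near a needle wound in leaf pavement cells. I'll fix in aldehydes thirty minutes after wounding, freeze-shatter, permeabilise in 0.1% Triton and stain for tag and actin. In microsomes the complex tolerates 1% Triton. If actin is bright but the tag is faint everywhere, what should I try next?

My instinct would be more detergent, but that resembles raising the EDTA, with any gain in access offset by further stripping. Bright actin would already prove entry, and, like the steady yeast gene, would not vouch for anything more fragile. ARP2/3 can be washed from aldehyde-fixed cells however well it holds in microsomes, so I could overlook real recruitment to the wound.

Antennae can be restored afterwards, but I need the complex held where it was. The remedy with evidence behind it, though only qualitative, is MBS crosslinking. Saponin would be a guess. I'll pre-fix for 20 minutes in 400 µM MBS, then keep 200 µM in the hour-long aldehyde fixation, with 0.05% Triton in both. I'll leave permeabilisation at 0.1% and run leaves without MBS alongside. If extraction was responsible, MBS should bring up the tag in actin-positive cells.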